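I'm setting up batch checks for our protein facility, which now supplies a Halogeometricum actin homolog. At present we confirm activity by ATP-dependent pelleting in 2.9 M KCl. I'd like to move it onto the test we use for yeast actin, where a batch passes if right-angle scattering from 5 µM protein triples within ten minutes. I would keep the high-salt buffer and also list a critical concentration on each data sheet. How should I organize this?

That pass rule could reject every good batch. In molar KCl, an active haloarchaeal actin may produce no measurable scattering unless a crowding agent is present.

Develop the test on a batch that you know pellets. Split it between plain buffer and buffer with 17.6% PEG 8000, keeping final KCl equal and checking that none crystallizes. Supply 3 mM MgATP, with parallel ADP and protein-free tubes. After three hours at 37 °C, record 90° scattering at 315 nm, and take a later reading to confirm the endpoint. These settings have been established for just one homolog, so vary PEG until ATP separates cleanly from a near-background ADP control. Drop it if plain buffer works.

For each data sheet, run dilutions on both sides of the expected threshold, subtract matched blanks, and fit I = b + m·max(0, C − Cc) against total protein C. Validate Cc against the x-intercept of a PEG-free plot of pelleted versus total protein before retiring the spin. Label the value as apparent and state the PEG concentration.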